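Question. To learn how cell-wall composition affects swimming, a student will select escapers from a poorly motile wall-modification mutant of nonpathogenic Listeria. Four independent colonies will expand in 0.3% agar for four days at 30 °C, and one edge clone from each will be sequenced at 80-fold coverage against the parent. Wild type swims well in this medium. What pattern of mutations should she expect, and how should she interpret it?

Model answer. Sampling an advancing front favours two things at once, recovery from the defect and better performance in general. Wherever two advantages are rewarded, a clone may gain both. How often a particular gene turns up then depends partly on how many other genes offer the same advantage, so frequency is a poor guide to relevance.

She may accordingly find more than one mutation per clone. Compensation for the altered wall could involve a different gene each time, whereas a general gain in spreading could involve the same gene in all four. In Listeria, the flagellar switch gene fliM is a probable example, though the evidence is limited. Taking the top hit at face value would suggest a link between wall and motor that might not exist.

A universally mutated gene may reflect the assay, since soft agar can select mutations in motile wild type too. To interpret her list, she should treat two independent wild-type colonies identically and sequence their edge clones and their parent. Once inherited variants are removed, genes altered in both backgrounds count as probable adaptations. Her best candidates are the mutant-specific changes that converge on a pathway able to offset the wall defect.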